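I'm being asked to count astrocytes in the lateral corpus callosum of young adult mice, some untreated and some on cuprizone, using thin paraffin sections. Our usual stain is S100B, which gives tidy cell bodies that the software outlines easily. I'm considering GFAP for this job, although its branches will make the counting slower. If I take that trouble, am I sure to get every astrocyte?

No, because GFAP's own coverage there isn't established. It is still worth the trouble. In sections like mine, S100B can miss a third or more of GFAP-positive cells in the lateral callosum, with or without cuprizone, even while labeling nearly all of them at the midline. The reason is unsettled, and tidy outlines won't help me count unlabeled cells. Local coverage has to come before convenience. I'll stain for GFAP at 1:200 to detect those cells, fix my lateral sampling positions, and report the result as GFAP-positive cells.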